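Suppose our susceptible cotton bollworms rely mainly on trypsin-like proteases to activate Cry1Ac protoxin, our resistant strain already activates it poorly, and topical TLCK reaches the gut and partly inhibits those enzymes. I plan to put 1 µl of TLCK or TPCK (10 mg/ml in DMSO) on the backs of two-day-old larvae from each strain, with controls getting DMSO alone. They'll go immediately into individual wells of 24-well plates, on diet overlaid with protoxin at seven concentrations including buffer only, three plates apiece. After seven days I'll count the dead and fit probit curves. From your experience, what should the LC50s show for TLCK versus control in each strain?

Let's start with what we count, which is death from any cause. The part that rises with protoxin dose depends on activation in the gut, followed by receptor binding and pore formation. If TLCK slows activation where that step matters, we need more protoxin to kill the same fraction. If trypsin-like enzymes were irrelevant, we would expect the TLCK and control curves to overlap.

What else could move them? A microlitre of DMSO is a heavy dose for such small larvae, and it could kill some or sensitise the survivors. But every group receives it, so solvent stress would have to act very differently with TLCK present to create or erase the difference. The buffer-only wells show the toll from solvent and inhibitor in each strain, and we can allow for that in the probit fit. Heavy losses there would call for a smaller volume, but moderate stress mainly affects the absolute LC50s. Any toxicity from TLCK itself would add deaths, so it would tend to understate protection.

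Could the effect wear off? We dose once and feed for seven days, while the larvae make fresh protease. However, TLCK inhibits irreversibly, and exposure starts immediately, covering the period when larvae are smallest and most vulnerable. We should therefore expect renewal to limit the size of the shift without reversing it.

Reasoning from the mechanism, we expect TLCK to raise the LC50 in the susceptible strain relative to its DMSO control, probably modestly, given partial and temporary inhibition. The resistant strain should start with a higher LC50 and show a smaller proportional rise, quite possibly none that we can detect, because it has already lost much of the activity that TLCK targets. The resistance ratio should therefore narrow. TPCK, which targets chymotrypsin-like enzymes, should have less effect than TLCK in the susceptible strain.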